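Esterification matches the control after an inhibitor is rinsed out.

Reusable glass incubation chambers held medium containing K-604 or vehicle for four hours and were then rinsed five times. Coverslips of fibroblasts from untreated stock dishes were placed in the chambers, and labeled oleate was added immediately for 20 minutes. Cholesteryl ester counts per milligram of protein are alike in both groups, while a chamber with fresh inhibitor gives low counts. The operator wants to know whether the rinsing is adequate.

Establish first whether the cells spent any time under ACAT inhibition before labeling. Even a few minutes of treatment allows cholesterol to accumulate near the enzyme. Once the drug is removed, that reserve boosts oleate incorporation, and normal counts can conceal incomplete recovery. Cells with such a history need to be lysed and assayed in mixed micelles containing excess cholesterol.

In this case, only the glass was pretreated. The fibroblasts came from untreated dishes and were labeled at once, so both groups began with the same cholesterol around the enzyme. The intact-cell pulse is a fair comparison, and the low counts with fresh inhibitor show that it can detect the drug.

Read the result at face value. Subtract background, divide by protein, and express the rinsed inhibitor chambers as a percentage of the rinsed vehicle chambers. If replicates sit near 100%, within the assay's normal scatter, record that there is no detectable inhibitory carryover and keep the five rinses. Repeat the check when changing compounds, since more hydrophobic ones may be harder to remove.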